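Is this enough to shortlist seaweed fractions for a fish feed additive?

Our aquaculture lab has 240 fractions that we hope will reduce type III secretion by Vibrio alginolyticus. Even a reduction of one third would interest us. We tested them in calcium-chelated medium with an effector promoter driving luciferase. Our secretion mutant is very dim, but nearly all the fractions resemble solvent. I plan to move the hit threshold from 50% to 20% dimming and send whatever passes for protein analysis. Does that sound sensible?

I would send all 240 for protein analysis. Your light signal measures transcription, which responds to an export block only through regulatory feedback. A fraction could cut secretion by a third without engaging that feedback, and it would then fail your new threshold too.

In Yersinia, expression seems to fall only once roughly 70% of secretion is lost. That estimate has little data behind it and may not transfer to Vibrio. Check by titrating an inhibitor through partial effects and plotting light against secreted protein. Your dim mutant tests only the extreme case.

For the screen, collect cell-free supernatants from replicate cultures and quantify a secreted effector by immunoblot or ELISA within the linear range. Correct for culture density, then calculate inhibition as 1 − (fraction − mutant)/(solvent − mutant). Choose the cutoff from replicate scatter, with enough repeats to see a 30% drop. Rule out toxicity and assay interference, and confirm with a translocator as well.

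Keep fractions that repeatedly lower secretion even at full brightness. Your luciferase data will then help show which ones also affect expression.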